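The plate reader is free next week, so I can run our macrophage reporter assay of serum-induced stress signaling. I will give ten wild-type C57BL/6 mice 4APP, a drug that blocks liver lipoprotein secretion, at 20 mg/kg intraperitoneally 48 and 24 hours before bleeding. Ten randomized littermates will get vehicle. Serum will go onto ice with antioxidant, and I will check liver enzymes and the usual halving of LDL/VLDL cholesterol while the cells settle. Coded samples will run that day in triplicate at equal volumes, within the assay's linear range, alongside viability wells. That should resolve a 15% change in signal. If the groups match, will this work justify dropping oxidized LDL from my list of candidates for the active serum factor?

Matching plate readings would mean that the two sets of sera drive the reporter about equally. Could the assay hide a real difference? Saturation is unlikely within the linear range, viability wells would expose dying cells, and coded triplicates from ten mice per group make the stated resolution plausible. Could LDL oxidize after bleeding and even out the groups? Ice, antioxidant and same-day testing make that a small concern.

To count against oxidized LDL, though, equal signals must come from sera containing different amounts of it. What shows that they do? The planned measurement is LDL/VLDL cholesterol, which tracks the bulk of those particles. Oxidized LDL is a small fraction whose level depends on oxidation and clearance as well as supply. Must it halve when the bulk halves? I see no guarantee. Blocking secretion cuts off fresh particles, leaving an older population that may be more oxidized. The drug can also lower HDL, which carries antioxidant enzymes, and stress the liver, which clears oxidized particles. If the pool halves while the oxidized share doubles, the cells receive the same dose as before. Normal liver enzymes would argue against overt injury, but would not exclude that outcome.

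What if oxidized LDL really did halve? With a linear response, the serum-induced signal would fall by 50% if it were the sole factor, and by 15% if it supplied 30% of the activity. A tight match would then argue against a dominant role, which is useful. But if it fell by only a tenth, even a sole factor would slip below the assay's resolution. The interpretation therefore depends on a quantity nobody is measuring.

Oxidized LDL should stay on the list if this design yields a match. I am fairly sure the risk of unchanged exposure is large enough to matter. I would measure oxidized LDL per volume in these same sera, using an assay valid for mice, and demote it only if it falls substantially while signaling holds.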